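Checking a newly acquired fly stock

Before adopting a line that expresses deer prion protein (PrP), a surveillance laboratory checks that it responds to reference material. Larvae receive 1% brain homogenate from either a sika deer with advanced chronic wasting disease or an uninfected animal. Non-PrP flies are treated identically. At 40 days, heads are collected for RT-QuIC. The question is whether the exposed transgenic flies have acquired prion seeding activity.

Head RT-QuIC answers this directly. It misleads when flies have eaten blood or plasma, which can accelerate climbing loss and death while leaving no detectable seeds, and it can also miss extremely dilute brain. Here the inoculum is concentrated brain, so proceed normally. Run replicate wells with positive and negative plate controls, and apply the laboratory's established fluorescence threshold and time limit. Accept the stock if exposed PrP flies show seeding while both the uninfected-brain groups and the exposed non-PrP flies remain negative. The latter comparison excludes residual inoculum as the source.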